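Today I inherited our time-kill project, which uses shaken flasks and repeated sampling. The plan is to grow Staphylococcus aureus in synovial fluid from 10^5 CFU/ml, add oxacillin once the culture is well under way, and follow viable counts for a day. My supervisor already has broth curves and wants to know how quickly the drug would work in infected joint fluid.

"Well under way" is too loose a definition of time zero. The cells will be aggregating in my flasks, so the moment I add oxacillin decides what the curve describes. I expect 5–30 µm aggregates near 6 hours and clumps I can see near 9. Patients can have either, and killing rates might differ.

Other groups get varying results, and vessel shape could matter. I will first run drug-free flasks with my isolate and fluid lot at 37°C and 200 rpm, inspecting them hourly and sizing SYTO 9-stained samples by confocal microscopy.

Then I will start one curve when most cells are in the microscopic range with no visible clumps, and another once clumps show. Each culture receives its own volume of double-strength drug in synovial fluid.

A pipetted sample could miss large clumps, so I will harvest a whole flask per time point and disperse it with sonication and proteinase K before plating. Each curve gets its own baseline count at dosing, and I need both curves before answering my supervisor.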